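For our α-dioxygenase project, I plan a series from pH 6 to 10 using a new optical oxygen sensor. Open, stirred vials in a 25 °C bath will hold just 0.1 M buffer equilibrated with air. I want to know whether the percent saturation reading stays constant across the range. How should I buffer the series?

Temperature is the usual concern with these sensors, but your bath holds it steady.

A concentrated buffer running through a whole series also catches my eye, since weak interactions add up when one ingredient swamps the reactants. With α-dioxygenases, phosphate and some sulfonate buffers can slow turnover, so a universal mixture can warp the pH profile. Activity measurements therefore start with separate acetate, Tris and glycine buffers, compared where they overlap.

That effect needs an enzyme to inhibit, and your vials contain none. Each simply reaches the oxygen partial pressure of the air. Use an ordinary universal mixture, titrate portions to each pH at 25 °C, and let them equilibrate before reading. A properly calibrated sensor should show about 100% air saturation throughout.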